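Seeing equal fluorescence, a hasty reader would conclude that stimulated macrophages make the same amount of mitochondrial oxidants with or without the protein gasdermin D. Yet cells that have it break open and cease contributing, which conceals their stronger response.

The same reader would say that inflammation depletes mouse blood stem cells within hours, because fewer cells carry their marker CD201. The stem cells are still there, displaying less of it. By different routes, one group's cells have become harder to detect.

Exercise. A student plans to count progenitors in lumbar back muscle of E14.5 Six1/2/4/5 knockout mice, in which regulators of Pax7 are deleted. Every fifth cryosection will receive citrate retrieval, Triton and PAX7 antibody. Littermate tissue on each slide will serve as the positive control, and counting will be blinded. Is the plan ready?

Solution. It assumes that cells are equally detectable in both groups, and where they aren't, lost signal passes for biology. The stem cells are the closer match, since nothing need burst: the deletion replaces inflammation, and PAX7, probably reduced in each cell, replaces CD201. The student would exaggerate the loss, perhaps reporting complete absence, and blinding would not help.

The plan needs a pilot, because littermates prove only that normal PAX7 levels are visible. This mutant's remaining cells escape the citrate and Triton stain. To show them, give sections 10 minutes in acetone at −20°C and 10 minutes drying in air before blocking. Whether acetone should replace or follow citrate is uncertain, so test both versions against citrate alone on adjacent mutant sections, with no-primary controls. Then stain both genotypes by whichever best reveals mutant nuclei.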